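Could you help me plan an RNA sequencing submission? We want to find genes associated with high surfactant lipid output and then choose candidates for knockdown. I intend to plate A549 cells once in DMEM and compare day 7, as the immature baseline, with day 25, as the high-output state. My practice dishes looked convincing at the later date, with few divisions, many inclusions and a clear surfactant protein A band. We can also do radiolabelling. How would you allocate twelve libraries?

Change the comparison first, because your high and low groups are probably reversed. Protein-normalised lipid secretion tops out near day 7. Day 25 cultures respire poorly, make scarcely any phosphatidylglycerol and contain many dying cells, despite showing every feature you describe. Your candidates could largely be stress and death genes.

1. Assign three independent cultures each to days 4, 7, 10 and 25, treating the last as a deteriorated reference. The early spread matters because the peak's position is less certain than the later fall.
2. Start each 90 mm dish with 200,000 cells in low-glucose DMEM plus 10% serum, feeding at intervals of two to four days.
3. Make all dishes serum-free for their last 48 hours, giving sister dishes 0.5 µCi/mL carbon-14 acetate.
4. Define output from those sisters as lipid counts per millilitre of medium, times volume, over cell protein. Assess death in unlabelled wells with annexin V and propidium iodide.
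5. Choose knockdown candidates that track measured output among the healthy samples, and distrust those that rise only at day 25.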